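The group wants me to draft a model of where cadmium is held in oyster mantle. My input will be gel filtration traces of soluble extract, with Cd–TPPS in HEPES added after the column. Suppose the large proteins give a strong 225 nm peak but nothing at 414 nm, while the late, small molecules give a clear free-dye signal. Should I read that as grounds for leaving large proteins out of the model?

I can't remove that pool on this trace. Protein can alter where the reagent absorbs most, so dye might be released in the early fractions without showing at 414 nm. The shift is poorly documented and has no established size, which means I can't correct for it by calculation.

I'll request a repeat with a detergent-free column at 1 mL/min. After the column, the mixture should contain 0.1% SDS, 2 µM TPPS, 6 µM cadmium sulfate and 50 mM HEPES–NaOH, pH 8.0. SDS at that level can suppress the shift, though I must see whether it does here.

From a separate run without reagent, I'll take 1 min fractions and test the most concentrated against cadmium-free TPPS, comparing dye with and without protein in both buffer and SDS. A negative only counts if SDS keeps the peak's height and position, the cadmium blank sits at 432 nm and a known binder registers.

Even then, SDS could have unfolded a binder. I'll keep the large proteins in the model as unresolved until untreated fractions have been tested by ultrafiltration with ICP-MS.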